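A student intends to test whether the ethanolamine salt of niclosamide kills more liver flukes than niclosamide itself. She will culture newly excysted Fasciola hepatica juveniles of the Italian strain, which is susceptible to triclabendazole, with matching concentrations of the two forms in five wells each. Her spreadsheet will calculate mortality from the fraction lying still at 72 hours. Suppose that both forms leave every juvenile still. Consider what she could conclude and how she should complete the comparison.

She should stain the immobilised flukes for viability, beside solvent-only and killed controls, before comparing mortality.

**Question 1. Why can she not enter 100% mortality for both forms?**

In cultured, newly excysted juveniles of this strain, both forms stop all movement, yet most flukes still stain as alive after three days. Their membranes remain intact and their enzymes stay active. Her spreadsheet would therefore greatly overestimate killing. Ranking the forms by the concentration that halves movement would not help, because potency against movement does not estimate killing. With movement data alone, she should report motility inhibition and enter survival as "not determined".

**Question 2. What should she do at the bench?**

She should set up replicate solvent-only and killed wells at the start, first trying 40 µM triclabendazole for 72 hours for the latter. Immediately after the last movement reading, she washes the same flukes three times with phosphate-buffered saline at 37°C. She adds fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL, in 60 µL per well. The first turns green with enzyme activity, and the second stains membrane-damaged cells red. After 20 minutes at 37°C in the dark, she images both channels.

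**Question 3. How should she interpret the images?**

She looks at the controls first, expecting green solvent flukes and red killed flukes. Failed controls or unclear staining mean that the stain needs fixing before she estimates survival. Otherwise, she counts green-only flukes as viable and red-only flukes as dead, and lists ambiguous animals separately. Motionless green flukes are immobilised but viable at 72 hours, although their later fate remains an open question. If that matters to her, the first thing to try is washing out the drug and continuing culture.

She should compare the two forms by their red-only fractions, and attribute killing to either only if its deaths exceed the solvent control across replicate wells.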